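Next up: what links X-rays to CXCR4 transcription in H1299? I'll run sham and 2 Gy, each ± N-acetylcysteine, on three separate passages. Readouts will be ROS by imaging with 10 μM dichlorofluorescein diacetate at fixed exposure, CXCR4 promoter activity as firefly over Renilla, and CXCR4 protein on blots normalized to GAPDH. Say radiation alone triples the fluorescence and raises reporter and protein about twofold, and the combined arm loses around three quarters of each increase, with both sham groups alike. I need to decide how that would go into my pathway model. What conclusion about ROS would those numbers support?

I'll put the changes on one scale first. With N-acetylcysteine, fluorescence falls from threefold to about 1.5-fold, and reporter and protein from twofold to about 1.25-fold. The oxidant signal and both CXCR4 readouts shrink together, while the matching shams argue against general toxicity or suppressed expression.

Could N-acetylcysteine instead be inhibiting mTOR, lowering HIF-1α and hence CXCR4? To overturn my reading, that action would have to be independent of redox changes, account for most of the suppression and spare basal expression. That is possible, but mTOR and HIF-1α themselves respond to oxidants, so their involvement could simply lie downstream of ROS. Nothing here points to a separate effect that large.

I also know that dichlorofluorescein is chemically nonspecific and can photo-oxidize. Fixed exposure and matched shams make imaging an unlikely source of a threefold difference, although I can't name the oxidant.

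I would conclude that ROS mediate a substantial part, probably most, of the CXCR4 induction, and draw X-rays leading through ROS to increased promoter activity and protein, noting that the evidence is pharmacological. The remaining quarter needs no second pathway, because a quarter of the ROS increase remains too. I would leave the steps between ROS and the promoter open.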